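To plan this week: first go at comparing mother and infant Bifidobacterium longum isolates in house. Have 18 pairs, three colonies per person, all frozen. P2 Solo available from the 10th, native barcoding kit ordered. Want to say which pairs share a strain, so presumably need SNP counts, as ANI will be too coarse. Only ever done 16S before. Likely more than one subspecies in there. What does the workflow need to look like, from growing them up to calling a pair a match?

Plan on assembling all 108 isolates, sorting them into close groups, then counting SNPs against a reference from each group. A single reference across subspecies would blur the close comparisons.

This week, restreak on MRS with 0.05% cysteine, anaerobically at 37 °C for 48 to 72 hours, and grow single colonies in broth. Trial extraction on a few, using 20 mg/ml lysozyme plus mutanolysin for an hour, and aim for at least 400 ng each. Check whether the kit has 24 or 96 barcodes. With 96, two R10.4.1 flow cells should comfortably give 60× to 100×, whereas 24 means five libraries. Include a few duplicate extractions, and handle mothers and their infants separately, since contamination mimics sharing.

Basecall with Dorado SUP, which needs a good GPU, assemble with Flye and polish with Medaka's bacterial model. Use ANI against type strains to assign subspecies, and between isolates to find groups above about 99.9%. Within those, run minimap2 and haploid Clair3. Its `--haploid_precise` option may drop real SNPs it mislabels as heterozygous, so also run BCFtools and recount bases at both callers' sites in every isolate. Mask repeats where reads do not map uniquely, mobile elements and poorly supported sites, and count with snp-dists.

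Provisionally, call a match when any mother and infant isolates are within about 10 to 20 SNPs, checking that duplicates are near zero and unrelated families much further apart. Calling accuracy varies by species, so cross-check borderline pairs using the polished assemblies and settle them with Illumina. Report negatives as "no sharing detected", because three colonies can miss minority strains.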